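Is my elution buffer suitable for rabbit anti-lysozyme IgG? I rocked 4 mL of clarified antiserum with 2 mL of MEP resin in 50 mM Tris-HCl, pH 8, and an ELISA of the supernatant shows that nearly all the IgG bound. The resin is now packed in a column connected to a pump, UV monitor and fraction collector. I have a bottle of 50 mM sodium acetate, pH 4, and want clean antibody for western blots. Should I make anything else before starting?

The usual first choice is 50 mM acetate at pH 4, and that is what I would use here.

That buffer can disappoint when MEP particles are eluted as a concentrated batch, around 20 mg/mL or more. There, a small, fixed amount of buffer has to do all the work, and freed antibody remains in contact with the particles. Raising acetate to about 0.5 M can then help more than lowering the pH, at a cost in purity.

Your resin, however, is packed in a column. Fresh buffer keeps arriving to bring the pH down, and the flow carries released antibody away. Having loaded it by rocking does not change this, so follow the standard procedure.

1. Wash with 50 mM Tris-HCl, pH 8, until the UV trace settles, and save the wash. Skip water rinses, which may strip rabbit antibody.
2. Pump your acetate through at the supplier's recommended flow rate, allowing roughly five to ten column volumes.
3. Collect 1 mL fractions until the outlet reaches pH 4 and the peak has passed.
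4. Neutralize the fractions promptly with a little 1 M Tris-HCl, pH 8.5, confirming that they reach about pH 7.
5. Examine them for albumin by SDS-PAGE and pool the clean ones.
6. Assay the pool by ELISA. Divide its IgG content by the amount bound, which is the feed minus the supernatant and wash amounts.

Results with MEP are not uniform from lab to lab, so that last calculation is worth doing on your first run. If recovery seems short, check whether the peak was still tailing when you stopped, and collect more fractions if it was. Starting with stronger acetate would risk extra contamination for no clear benefit. The only additional solution you need is the Tris for neutralization.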